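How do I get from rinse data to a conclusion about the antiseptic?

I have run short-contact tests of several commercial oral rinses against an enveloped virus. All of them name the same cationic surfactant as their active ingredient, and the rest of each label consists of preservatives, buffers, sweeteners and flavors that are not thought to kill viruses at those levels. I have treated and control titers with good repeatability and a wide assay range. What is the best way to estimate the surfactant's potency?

Best answer: Test the surfactant by itself, then add the other ingredients back individually. Ingredients with no killing power can still suppress an antiseptic, so your rinses could understate its effect by orders of magnitude, however repeatable the assay is.

Begin with aromatic or hydrophobic anions, especially any in molar excess over the active. Benzoate, for example, weakens cetylpyridinium chloride (CPC). That finding rests on limited in vitro work, so check it with your own virus.

In a single experiment, include each rinse, the pure active, the active with each suspect and preferably the vehicle. Keep active concentration, pH, organic load and exposure equal. Stop the reaction promptly, and confirm virus recovery and cell health.

Work out log10(control titer / treated titer) using controls handled the same way. A drop larger than replicate variation identifies an inhibitor. Two results at the detection limit cannot be compared, so repeat those with less contact time. Finally, see whether the recombined ingredients behave like the rinse.

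If more bench work is impossible, report results by formulation, noting that any combining CPC with benzoate probably underestimate CPC.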